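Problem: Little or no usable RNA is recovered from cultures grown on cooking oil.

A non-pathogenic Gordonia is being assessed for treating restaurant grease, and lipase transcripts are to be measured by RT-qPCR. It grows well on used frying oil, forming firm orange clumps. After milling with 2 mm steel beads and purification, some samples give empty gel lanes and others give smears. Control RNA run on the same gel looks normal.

Likely cause: Steel beads open this waxy organism inconsistently and probably shear the RNA they release. Harder milling, extra guanidinium and freeze-thawing are unlikely to help.

Remedy: Replace milling with concentrated lysozyme.

1. Collect about 10 mg of wet cells.
2. Wash dense, fatty clumps with 500 µL of 0.1% Tween 80, followed by 500 µL of 0.5% NaCl. Drain completely.
3. Digest in 100 µL of 40 mg/mL lysozyme for one hour at 37 °C. This is the decisive step, and a weak, brief digest may release nothing. Leave out SDS, which adds no benefit.
4. Add a silica column kit's lysis buffer and purify as directed. Do not substitute TRIzol, which is unlikely to give intact RNA after this digest.
5. Apply DNase, and check for remaining DNA with reactions lacking reverse transcriptase.

Verification: Almost all samples should now have two clear ribosomal bands. Smearing, or a 23S:16S ratio of 1 or less, suggests degradation. Support for the procedure is limited to one column kit, so confirm yours on spare oil-grown cells.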